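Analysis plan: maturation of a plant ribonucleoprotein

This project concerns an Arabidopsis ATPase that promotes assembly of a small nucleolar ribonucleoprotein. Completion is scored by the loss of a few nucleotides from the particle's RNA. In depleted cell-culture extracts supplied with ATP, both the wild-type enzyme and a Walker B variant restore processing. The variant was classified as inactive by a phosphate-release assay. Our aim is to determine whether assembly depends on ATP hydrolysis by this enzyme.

Rescue will not be treated as evidence that hydrolysis is dispensable. The assay used to classify the variant cannot see retained products, and one cleavage per particle might support full processing.

Status of the variant. This analysis governs how rescue is interpreted. Particle-bound enzyme will receive alpha-labelled ATP under single-turnover conditions. Timed samples will be denatured to recover bound nucleotide, and ADP/(ADP + ATP) will be determined chromatographically. Particles without enzyme will define background, and wild type will confirm that one turnover is detectable.

Starting material. Precursors will be isolated from depleted extracts through a core protein, washed free of nucleotide and checked for unprocessed RNA. Purification through the variant could select particles that have already finished.

Processing. Each enzyme will be incubated with precursors for one hour in buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. RNA will be shortened by oligonucleotide-directed RNase H digestion and resolved on denaturing gels. The outcome will be mature/(mature + precursor) minus the matched buffer value, with uncertainty estimated across independent preparations.

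Release. Enzyme remaining on reisolated particles will be normalised to a core protein. Enrichment of the variant on processed particles will be read as evidence of impaired release.

The following decision rules will apply.

1. If AMP-PNP stimulates processing, we will conclude that binding probably suffices.

2. If only ATP stimulates, the analogue result will be reported as ambiguous, because AMP-PNP may imitate ATP poorly.

3. If the variant makes ADP, its rescue cannot exclude a need for cleavage.

4. If it makes none over the period in which it supports processing, and the controls work, its rescue will count as evidence that cleavage is unnecessary.

5. If these tests are uninformative, we will report that repeated turnover appears unnecessary, with binding and a single cleavage both unresolved.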